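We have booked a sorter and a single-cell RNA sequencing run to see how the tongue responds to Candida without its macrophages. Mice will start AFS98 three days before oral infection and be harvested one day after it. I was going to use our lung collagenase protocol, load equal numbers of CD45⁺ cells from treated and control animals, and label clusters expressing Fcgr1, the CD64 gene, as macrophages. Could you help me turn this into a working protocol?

Plan for a tongue that has lost its Langerin⁺ dendritic cells (DCs) but retains roughly control numbers of Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells. Those DCs are CD64-high, so lung annotation rules could lead you to call the missing cluster macrophages.

1. Give 2 mg of AFS98 intraperitoneally on day −3 and 0.5 mg on days −1 and 0. Include infected isotype controls, because infection itself lowers Langerin⁺ and raises Langerin⁻ numbers. Add uninfected mice with and without AFS98 to assess residents directly.
2. Trim off the muscle and mince the rest. Digest for 45 minutes at 37°C in 1 mg/ml trypsin, 2.4 mg/ml collagenase IV and DNase I. Strain, and skip the density gradient. Your lung digest may leave intraepithelial DCs behind.
3. On the sorter, divide live CD45⁺CD11c⁺MHCII⁺ cells into four subsets by CD11b and EpCAM, which substitutes for Langerin in living cells.
4. Distinguish incoming monocytes with Ly6C and CCR2. They still arrive, as do neutrophils, and can conceal resident losses in the CD11b-high EpCAM⁻ gate.
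5. Count an unsorted aliquot with beads, since equal loading gives only proportions. Cells per tongue equal (cell events / bead events) × beads added / fraction of the tongue in the aliquot.
6. Annotate Langerin⁺ DCs using Cd207, Epcam and Zbtb46. Both Langerin⁻ subsets lack Zbtb46. Leave the CD11b-low one unassigned, as it is F4/80-high yet depends on Batf3.
7. Accept the treatment as effective if Langerin⁺ cells are largely gone, preferably confirming this in epithelial sheets.

A weaker lymphocyte IL-17A response would most likely reflect missing DC-derived IL-1β, IL-6 and IL-23, though surviving phagocytes might also behave differently. These expectations rest on little evidence, do not exclude partial macrophage loss, and say nothing about macrophages outside the gate. Run a counting pilot before sequencing, and repeat it if the schedule changes.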